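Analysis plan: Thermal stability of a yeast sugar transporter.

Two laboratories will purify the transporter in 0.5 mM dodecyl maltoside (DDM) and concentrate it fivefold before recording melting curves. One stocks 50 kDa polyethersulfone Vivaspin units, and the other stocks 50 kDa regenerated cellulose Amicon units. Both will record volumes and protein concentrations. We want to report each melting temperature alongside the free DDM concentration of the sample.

We will estimate DDM separately for each device, because a micelle's mass exceeding the cutoff does not predict retention. Dilute DDM passes essentially freely through this polyethersulfone unit but accumulates in the cellulose one.

We will use final = initial × [1 + cf × (n − 1)], with n the fold concentration and provisional concentration factors, cf, of zero and about 0.55. These give roughly 0.5 and 1.6 mM, respectively. Because the factors rest on limited evidence and depend on starting concentration, each laboratory will check its own by spinning buffer identically and assaying feed, retentate and filtrate.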